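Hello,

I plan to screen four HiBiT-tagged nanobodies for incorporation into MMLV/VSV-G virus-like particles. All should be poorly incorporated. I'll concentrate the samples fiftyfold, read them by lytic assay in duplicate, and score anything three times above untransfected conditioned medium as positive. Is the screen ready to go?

Hello,

Your negative removes far more than the feature you're testing, and such comparisons mistake the effects of the accompanying machinery for specific activity. In prime editing, simply targeting the nicking enzyme to a gene can lower its protein without any edit, so an untargeted control flatters the editing rate.

Your accompanying machinery is the particle, and all four nanobodies could pass while absent. Untagged MMLV/VSV-G particles give lytic signal, of uncertain origin, that buffer and untransfected medium don't show.

Add about three independent preparations with untagged nanobody, also concentrated fiftyfold. Match inputs by p30 ELISA and read everything together. Replace your threshold with the untagged mean plus three standard deviations, and confirm weak hits by immunoblot.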